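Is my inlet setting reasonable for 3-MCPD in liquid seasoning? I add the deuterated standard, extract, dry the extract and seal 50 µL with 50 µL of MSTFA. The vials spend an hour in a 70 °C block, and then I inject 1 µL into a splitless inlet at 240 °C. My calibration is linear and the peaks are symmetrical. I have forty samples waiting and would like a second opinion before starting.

Cooling the inlet just because you use MSTFA would be a mistake, and could worsen transfer and carryover. A setting near 100 °C helps when reagent and underivatized extract are injected together, probably because it keeps the volatile MSTFA in the liner long enough to react. Even that benefit varies from lab to lab. Your hour in the heating block has already completed the silylation, so nothing needs to react in the liner. Stay at 240 °C, check your setup with a blank and a reporting-limit spike, and run your forty samples.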